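When does a missing component tell you only about your preparation? A washed pulldown of a myosin motor can lack calmodulin, although the working motor carries it at most sites. It probably dissociates during the rinses.

Similarly, cyanobacterial membranes treated with EDTA to remove part of ATP synthase also shed their light-collecting antennae, and so underperform in dim light. In each case, a necessary step appears to cost something that was only lightly attached.

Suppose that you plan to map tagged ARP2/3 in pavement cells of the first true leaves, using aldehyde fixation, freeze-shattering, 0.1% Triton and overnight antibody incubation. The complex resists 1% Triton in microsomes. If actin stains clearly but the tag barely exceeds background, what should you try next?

Actin shows that antibodies entered. Suspect that permeabilisation has removed ARP2/3, as the rinses and EDTA remove their passengers, leaving it falsely scarce. Qualitative evidence shows that this can happen after aldehydes, regardless of resistance in microsomes. Calmodulin and antennae can be resupplied, but localisation requires preventing the loss. Use the crosslinker MBS, since switching to saponin is untested.

1. Prepare 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂, pH 6.9, with 0.05% Triton.
2. Pre-fix in this with 400 µM fresh MBS for 20 minutes.
3. Fix for an hour in the same buffer with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde.
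4. Wash, shatter and permeabilise in 0.1% Triton as before.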